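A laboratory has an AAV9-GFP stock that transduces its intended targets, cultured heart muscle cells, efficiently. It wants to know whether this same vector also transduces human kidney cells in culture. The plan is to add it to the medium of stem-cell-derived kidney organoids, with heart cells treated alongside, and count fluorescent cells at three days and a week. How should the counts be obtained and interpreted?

Begin with what produces a green cell. An active particle must reach the cell, enter it and deliver its genome, and the cell must express enough GFP to be detected. The labelled fraction therefore depends on the stock, the dose, access, the promoter and the pairing of capsid with cell.

That last term can be decisive. At equal doses in the medium, AAV6 labels human kidney organoids broadly while AAV9 gives essentially no visible signal, and the gap persists in exposed monolayers. Someone who wanted labelled kidney cells, and had picked AAV9 out of habit, should reconsider the serotype before working on delivery.

Here, however, the behaviour of this AAV9 vector is the quantity being measured. Replacing the capsid would answer a different question, and the heart cells show whether the stock is active. The usual design follows from accounting for each remaining term.

1. Fix the dose. Estimate cell numbers from spare cultures, and calculate the stock volume as cell number times vector genomes per cell, divided by the titre. A reasonable starting dose is 100,000 vector genomes per cell.

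2. Treat organoids and heart cells from the same aliquot, so that a dim kidney result cannot be put down to a dead stock.

3. Keep untreated cultures of both kinds to define background fluorescence.

4. At both times, section and co-stain organoids, so that interior cells and individual cell types are counted.

5. For each cell type, divide the number of cells above background by the number examined.

If the heart cells are bright and the organoids are dim, the valid conclusion is that this vector gives little reporter expression in these organoids at that dose and time. Go ahead with AAV9, and report the fraction, however low, as the result for this culture.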